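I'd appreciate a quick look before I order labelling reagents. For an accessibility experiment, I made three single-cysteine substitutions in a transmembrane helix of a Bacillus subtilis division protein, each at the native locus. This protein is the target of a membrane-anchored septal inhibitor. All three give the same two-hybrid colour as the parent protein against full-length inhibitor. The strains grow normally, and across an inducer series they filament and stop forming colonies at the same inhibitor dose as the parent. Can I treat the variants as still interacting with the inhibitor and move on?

Yes, you can. Matching colour becomes a doubtful guide when a helix substitution makes cells resistant. Such a change can prevent recruitment to the septum while leaving the full-length two-hybrid signal looking normal, so one would image the inhibitor and retest binding with its localizing segment before explaining the resistance.

Your strains respond at the same dose as the parent. Each variant is the only copy of the target, so the inhibitor is evidently still acting on it in Bacillus. The plates and the physiology agree, and you have no need for a truncation series.

1. Confirm each finished strain by sequencing the target locus, then freeze stocks. This ties the labelling results to the alleles you tested.

2. File the two-hybrid photographs with their positive and empty-vector controls. Describe the interaction as retained, without claiming equal affinity, because colour is qualitative.

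3. Keep the inducer series with those photographs. It is your strongest evidence, since it tests function in the native organism over a range of doses. A single high dose could have hidden partial resistance.

4. Check target abundance by immunoblot as part of the normal labelling setup. Otherwise, a difference in protein amount could look like a difference in accessibility.

5. Order the reagents and run a pilot. Include the parent to reveal background from any existing cysteines, and a denatured sample of each variant to show that its cysteine can react when exposed.

6. Label independent cultures at the same growth stage, holding reagent concentration and reaction time constant. Quench before further processing, and express labelling relative to the amount of target recovered.

7. Put any additional variants through the same inducer series. If one proves resistant despite normal colour, examine inhibitor recruitment in that strain before using it.

The present three are suitable for your experiment.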